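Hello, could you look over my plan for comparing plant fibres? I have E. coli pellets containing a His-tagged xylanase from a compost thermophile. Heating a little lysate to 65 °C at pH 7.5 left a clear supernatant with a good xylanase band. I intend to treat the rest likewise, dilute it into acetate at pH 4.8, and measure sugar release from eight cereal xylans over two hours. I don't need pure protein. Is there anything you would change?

Hold off heating the rest. An enzyme that survives heat at neutral pH can still largely precipitate in acid, making digestible xylans look resistant. Evidence comes from just one reductase, so test your xylanase. Hold an aliquot at pH 4.8, at assay concentration and temperature, for two hours. Spin it, compare pellet and supernatant by SDS-PAGE, and confirm digestion of a known substrate. If it passes, heating is fine. Otherwise, bind unheated lysate to nickel resin, wash at neutral pH, elute at pH 7.4 and acidify only when assembling reactions. Check that preparation too.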